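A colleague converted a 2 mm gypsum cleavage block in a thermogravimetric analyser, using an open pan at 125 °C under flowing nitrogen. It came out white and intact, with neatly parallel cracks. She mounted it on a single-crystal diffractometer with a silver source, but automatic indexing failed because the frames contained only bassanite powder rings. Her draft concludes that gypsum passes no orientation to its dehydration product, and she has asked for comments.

The rings show that most of this block is randomly oriented, but the general conclusion does not follow. A purge sweeps only the outside. Water released deeper down probably gathers in cavities, dissolves gypsum and deposits new crystals in all directions. Penetrating X-rays mostly see that interior, so an oriented surface layer could go unnoticed.

The essential revision is to reduce the grain size before heating. Crushing the converted block cannot restore lost orientation.

1. Grind fresh gypsum through a 35 µm sieve and heat it uncovered at 130 °C for an hour. Treat whole blocks alike for comparison.
2. Take conversion as percentage weight loss divided by 15.7. A loss close to 20.9% means soluble anhydrite, which quickly returns to bassanite in air. Keep the products under dry nitrogen.
3. Deposit the powder from absolute ethanol on carbon-coated TEM grids. Collect diffraction quickly at several places on several grains, staying below roughly 3,000 electrons/Å². Single-crystal spots from a porous, originally single grain support inherited orientation.
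4. Rule out beam damage. Disappearance of weak h0l spots with odd l points to insoluble anhydrite, and emerging rings need indexing because they may be CaO.
5. Turn the blocks through 360° in 5° steps on the diffractometer and compute pole figures.
6. Give another block 30 minutes at 100 °C and view it in transmitted light while still transparent. Cavities and jumbled fibres would support the trapped-water explanation.

The draft should name its cell setting. The gypsum chains expected to become the product's c-axis lie along [100] in C2/c, or [101] in I2/a or I2/c. Proving that relationship requires indexing the parent as well.

This comparison changes both size and technique, and the size at which alignment fails is unknown. A thickness series on one instrument would address both gaps.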